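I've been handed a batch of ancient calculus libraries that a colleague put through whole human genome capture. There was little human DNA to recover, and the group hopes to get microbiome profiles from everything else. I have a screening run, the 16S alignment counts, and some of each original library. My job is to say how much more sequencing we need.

These microbial reads are molecules that survived the capture washes without being targeted. An aligner flags some as 16S, and a stricter step assigns a subset to operational taxonomic units. That subset is what I need to budget for.

I can't borrow our shotgun yield, because capture may halve the share that gets assigned. I could see under 1% human DNA, a normal 16S proportion, and longer human fragments, and still suffer that loss. The reason isn't known.

So I'll multiply each 16S count by our shotgun assignment rate and then by 0.5, which means asking for about twice the usual depth. That factor isn't well established across protocols. I'll run several original libraries beside their captured versions, process them alike, and use the ratio of their assignment rates instead. I'll also look at duplication to make sure deeper sequencing will find new molecules.

Then I'll rarefy on assigned counts and compare the pairs. I expect similar phylum proportions, but I won't promise genera or diversity without testing them.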